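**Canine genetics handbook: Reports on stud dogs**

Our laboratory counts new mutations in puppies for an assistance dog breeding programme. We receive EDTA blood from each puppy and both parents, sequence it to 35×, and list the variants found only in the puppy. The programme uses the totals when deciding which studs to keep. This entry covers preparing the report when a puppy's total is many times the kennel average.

1. Graph the calls by chromosomal location, because totals alone cannot separate widespread mutation from a local pileup.
2. At any pileup, compare parental heterozygosity with other dogs. A deletion in most of a parent's blood cells erases heterozygosity and lets inherited alleles pass filters as new.
3. If uncertain, genotype that parent's hair follicles, which should retain the missing alleles. Canine evidence is sparse, so confirmation helps.
4. Recount outside the affected segment before reporting. A total normal for the parents' ages gives no grounds for retiring the stud.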